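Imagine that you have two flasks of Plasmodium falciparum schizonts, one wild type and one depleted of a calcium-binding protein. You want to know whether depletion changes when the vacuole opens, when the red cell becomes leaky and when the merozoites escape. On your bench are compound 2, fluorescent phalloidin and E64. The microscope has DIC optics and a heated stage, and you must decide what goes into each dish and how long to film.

Your most important decision is to keep E64 out of the dishes you time. It is tempting, because it stops the red cell bursting and leaves a stained cell to count at leisure. But the earlier steps can run late under it. Expect vacuole rupture and poration to take something like twice as long, and to be more scattered. Nor does dosing both lines cancel the error. If your protein works through the drug's target, a real difference may shrink out of sight.

First, hold mature schizonts in 1 µM compound 2 for four to six hours, equally long for both lines.

Second, wash into medium at 37°C with phalloidin and no E64. That moment is time zero.

Third, start filming at a fixed time within about four and a half minutes. Controls start bursting only a few minutes later.

Fourth, run a pilot for half an hour and choose your window from it. Most control cells that rupture should do so by around twenty minutes. With compound 1, expect a later onset.

Fifth, score the events. Vacuole rupture appears as a sudden loss of contrast, with sharper, more mobile merozoites. Poration comes seconds before the burst, so if your frames miss it, report the burst as its upper bound. Keep cells that burst before filming, marked as at or before the first frame, and state what fraction never burst. Confirm any odd morphology in schizonts that never saw a PKG inhibitor.

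Sixth, set up separate E64 dishes to ask whether poration occurs at all, or whether the phenotype needs cysteine proteases.

How sure are we? The evidence is narrow, especially for masking, and other laboratories have had mixed results. So never use two as a correction factor. Measure the depleted-minus-wild-type difference with and without E64 in independent experiments, and see what holds for your parasites.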